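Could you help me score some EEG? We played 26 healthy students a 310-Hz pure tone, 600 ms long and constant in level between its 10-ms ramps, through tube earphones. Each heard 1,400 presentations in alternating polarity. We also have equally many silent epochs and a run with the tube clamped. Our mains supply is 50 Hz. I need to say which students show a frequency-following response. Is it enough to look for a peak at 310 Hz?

A quick verdict based on the look of each spectrum could mistake a noise peak for a response, or leakage from the earphone for neural activity. You need a statistical threshold and your controls, but 310 Hz is the right target.

A single target can be too few when the tone is amplitude-modulated. Such a sound also contains sidebands, at the carrier plus and minus the modulation rate, and a healthy listener may respond detectably at one of those alone. Your tone holds a constant level, so it has no sidebands. Testing extra frequencies would only raise your threshold. Go ahead as follows.

1. Fix 310 Hz as the sole target for every student. It is clear of the mains harmonics at 300 and 350 Hz.
2. Average the trials of each polarity in the time domain, then subtract one average from the other. Adding them would cancel the response you want.
3. Fourier transform the stretch from 50 to 550 ms without padding. It avoids the ramps, holds exactly 155 cycles and gives bins 2 Hz apart.
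4. Divide the power at 310 Hz by the mean power of 20 neighboring bins, ten on each side, skipping 300 Hz.
5. Call the response present when this ratio exceeds 3.23. That is the 5% cutoff of F(2, 40), which applies if the noise is locally flat. One target needs no correction for multiple tests.
6. Put the silent epochs through identical steps, expecting about one test in twenty to pass by chance. Then examine the clamped run. A significant 310-Hz peak there suggests leakage, which you should resolve before trusting the scores.

For any student below the cutoff, review the noise level and the number of usable trials, then write "not detected." That result does not establish a hearing problem.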